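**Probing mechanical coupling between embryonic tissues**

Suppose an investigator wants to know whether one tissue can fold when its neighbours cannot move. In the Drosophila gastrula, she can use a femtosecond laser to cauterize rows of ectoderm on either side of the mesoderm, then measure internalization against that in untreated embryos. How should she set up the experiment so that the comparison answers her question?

Bilateral rows inhibit internalization, but approximate focusing does not ensure lasting restraint. Anchors formed 2–5 μm under the epithelial surface withstand pulling at first, then detach and permit delayed invagination. Those formed where epithelium touches vitelline membrane can hold throughout, a distinction learned through practice rather than formal comparison. Cauterize at this interface before the furrow appears, and refocus along each row to match the embryo's curvature. Capture images every 15–20 s, check every anchor on kymographs for detachment or tearing, and analyse movement after release separately from movement under restraint.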